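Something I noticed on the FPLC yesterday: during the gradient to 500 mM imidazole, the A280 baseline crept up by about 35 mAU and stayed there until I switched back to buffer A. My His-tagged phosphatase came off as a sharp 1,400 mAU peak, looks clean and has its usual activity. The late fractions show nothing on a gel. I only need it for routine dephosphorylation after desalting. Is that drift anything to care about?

No, that drift is normal, and your prep is fine to use. Imidazole solutions absorb a little at 280 nm, largely because of trace impurities, so the baseline rises with the proportion of buffer B and falls when you return to A. A shift of 35 mAU at 500 mM is unremarkable, and the empty late fractions fit that explanation.

Go ahead and desalt as planned. Measure the concentration afterwards, blanking against the desalting buffer, so that imidazole doesn't contribute to the reading, then freeze small aliquots to avoid repeated thawing. If you ever need a flatter baseline to see a very small peak, use a low-UV-absorbance grade of imidazole or subtract a blank gradient.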